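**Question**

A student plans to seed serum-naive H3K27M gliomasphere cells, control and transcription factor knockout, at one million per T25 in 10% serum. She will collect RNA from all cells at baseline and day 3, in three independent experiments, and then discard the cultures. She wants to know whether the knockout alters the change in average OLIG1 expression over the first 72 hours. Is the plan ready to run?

**Model answer**

The experiment ends early in a long response. That misleads when a brief observation is used to judge eventual ability, because whatever has yet to happen gets counted as impossible. In serum, control gliomaspheres can flatten, die back and regrow spheres weeks later, so a short assay can understate a gene's contribution to lasting stemness.

This student, however, is asking about the first 72 hours, and her samples span exactly that interval. Spheres might well return in week four, but they could not alter what was transcribed by day 3. The plan is ready. She should harvest as scheduled and compare the change from baseline between genotypes.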